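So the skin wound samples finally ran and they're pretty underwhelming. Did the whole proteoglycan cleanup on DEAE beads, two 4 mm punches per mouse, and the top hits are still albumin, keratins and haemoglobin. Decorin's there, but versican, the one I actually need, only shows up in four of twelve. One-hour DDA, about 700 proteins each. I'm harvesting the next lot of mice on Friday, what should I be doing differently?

Switch to targeted PRM, since one-hour DDA easily misses versican at this level. Try it on leftover digests before Friday, using peptides from your four positives, ideally covering both G1 and G3 domains. If all twelve show it, your prep may be adequate for glycosaminoglycan-bearing versican.

The albumin and haemoglobin also suggest blood carryover and weak washing. On Friday, perfuse with PBS, remove the scab, trim away normal skin and snap-freeze. The tissue can then wait while you optimise.

Pulverise and extract in 4 M guanidine with protease inhibitors for 24 hours, then exchange thoroughly into 7 M urea, as leftover guanidine weakens binding. Wash the beads with 0.25 M NaCl, elute at 1 M, desalt and use chondroitinase ABC before trypsin.

Keep some unfractionated extract, the flow-through and washes. Cleaved G1 lacking glycosaminoglycan chains binds more weakly, so the cleanup may lower its signal. Compare these with the eluate by PRM. If G1 is being lost, measure it in the extract and report G3 separately.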